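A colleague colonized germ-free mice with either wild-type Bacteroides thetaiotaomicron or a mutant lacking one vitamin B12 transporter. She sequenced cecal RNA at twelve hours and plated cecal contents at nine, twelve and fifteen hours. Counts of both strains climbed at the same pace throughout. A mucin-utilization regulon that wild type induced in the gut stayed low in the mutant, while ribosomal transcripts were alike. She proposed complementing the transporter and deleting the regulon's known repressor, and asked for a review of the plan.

Her plan is sound. Low expression of a host-induced regulon can be misleading when an uptake mutant has become quiescent and can no longer switch genes on, a state that normal ribosomal transcripts would not exclude. Her mutant, however, was multiplying as fast as wild type across the very interval in which she collected RNA. Cells doing that are making new RNA and protein, so there is no reason to delay the work for an inducible-reporter test in mice.

She should delete the repressor in both backgrounds and measure a target transcript in culture and in the cecum at twelve hours. If the deletion removes the gap between strains in the gut, that supports a role for the repressor. If the double mutant is derepressed in culture but still low in mice, she should look elsewhere, including at differences in the strains' local surroundings.

Complementation will confirm that the transporter deletion causes the phenotype, and extra B12 will test whether shortage is involved. Neither rescue alone would show that the regulator senses the vitamin directly. She can start the constructs as proposed.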